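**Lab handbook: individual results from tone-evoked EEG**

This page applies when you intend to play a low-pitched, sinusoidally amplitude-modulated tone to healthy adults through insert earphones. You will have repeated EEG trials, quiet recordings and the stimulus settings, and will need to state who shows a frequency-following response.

1. List the carrier and both sidebands (carrier ± modulation rate) in advance, omitting mains harmonics. Carrier-only scoring misses the occasional healthy listener who passes only at the upper sideband.
2. Average in time before taking the spectrum, to preserve phase-locked activity while reducing noise. If polarity alternates, subtract the two averages, because adding cancels your targets.
3. Test every target against noise, identically for everyone. Retain the carrier, since it passes more often.

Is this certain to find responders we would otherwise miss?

No. Support is thin and concerns the upper sideband of a 220-Hz tone modulated at 40 Hz. At 440 Hz with 80-Hz modulation, expect the carrier to suffice. Track sideband-only passes to check your setup.

4. Run the entire rule on separate, matched silence, because more targets admit more noise. Tighten it if passes exceed your intended false-positive rate.
5. Record with the tube clamped and disallow surviving peaks, because electrical leakage also contains sidebands.
6. If nothing passes, review noise and trial count before entering "not detected," which does not establish impairment. Otherwise, enter "present" and the passing frequency.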